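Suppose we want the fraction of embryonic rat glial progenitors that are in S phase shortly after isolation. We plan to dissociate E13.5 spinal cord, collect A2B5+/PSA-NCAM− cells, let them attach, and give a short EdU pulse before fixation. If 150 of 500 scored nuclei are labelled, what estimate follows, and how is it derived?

The source tissue is spinal cord, and that determines which cells enter the denominator.

Let p be the labelled fraction among progenitors, and let n be the fraction of scored cells that are neurons. Neurons do not divide and so contribute no S-phase nuclei. The observed labelled fraction is then

f = (1 − n)p, which gives p = f/(1 − n).

The term n becomes large when neurons share the sorting marker. This happens in embryonic rat dorsal telencephalon, where some neurons bear A2B5 and n is around three quarters after sorting. Cells from that region need a week in bFGF on fibronectin/laminin, passaged twice, before being treated as glial progenitors.

In spinal cord, A2B5+/PSA-NCAM− selection isolates the glial progenitors directly. We can take n as approximately zero, and the expression reduces to p = f, the ordinary ratio of labelled nuclei to all nuclei.

Pulse the freshly attached cells as planned and, for these counts, report 150/500, or 30%, in S phase.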